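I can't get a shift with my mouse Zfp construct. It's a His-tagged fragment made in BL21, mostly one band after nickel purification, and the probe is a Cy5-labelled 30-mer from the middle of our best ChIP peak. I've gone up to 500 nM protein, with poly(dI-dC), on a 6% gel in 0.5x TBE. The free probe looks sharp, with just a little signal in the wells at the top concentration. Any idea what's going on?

My best bet is that the probe lacks the binding site. The middle of a ChIP peak can miss it by tens of bases, and even a strong peak can reflect indirect binding. Assuming this is a C2H2 protein, poorly folded fingers come a close second.

1. The probe may be wrong. Find the enriched motif across your top few hundred peaks and centre it with about 10 bp either side. Without a motif, try a 150 to 200 bp amplicon spanning the summit. Confirm that your oligos are annealed, since single strands also run sharply.

2. The fingers may lack zinc. The EDTA in TBE can strip it, so use 0.5x Tris-borate without EDTA and run cold. Try binding in 20 mM HEPES pH 7.5, 75 mM KCl, 20 to 50 µM zinc sulfate, 0.5 mM TCEP, 5% glycerol and 0.1 mg/ml BSA. Oxidised protein may not recover, so if necessary express it again at 16 to 18 °C with 100 µM zinc in the medium, keeping it reduced throughout purification.

3. The poly(dI-dC) may be outcompeting the probe. Purified protein needs little, so compare none with 50 ng per reaction, using about 5 nM probe.

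4. The fragment may be missing essential fingers. Check that it covers the whole array, with a few extra residues at each end.

The quickest test is one EDTA-free gel comparing the 30-mer and the longer probe, each with and without competitor, in the zinc buffer. Include a known zinc-finger protein and its probe if you can. A competitor-resistant shift with only the long probe points to the site, while rescue of the 30-mer points to conditions. Confirm specificity with unlabelled wild-type and mutant competitors.

The signal in the wells is probably slight aggregation, so spin the protein rather than adding more. If everything stays blank, try making it in wheat germ extract, which may give active fingers where bacteria don't, and run extract without template as a control. An MBP fusion or extract from transfected mammalian cells are further options.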